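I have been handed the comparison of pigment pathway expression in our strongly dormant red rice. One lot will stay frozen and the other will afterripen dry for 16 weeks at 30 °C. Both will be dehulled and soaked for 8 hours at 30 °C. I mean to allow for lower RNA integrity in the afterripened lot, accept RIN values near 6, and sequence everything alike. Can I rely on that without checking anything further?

Yes, I can plan on that basis. There is a strongly dormant red rice in which this treatment gives RIN 6–7 against 8–9 for dormant seeds, and the afterripened seeds germinate fully. And yes, such RNA can make usable libraries, with about as many detected transcripts and similar top transcripts. Enforcing our usual cutoff could throw away the entire comparison.

I still need a pilot, because our accession may behave differently and I do not know whether its score can be improved. Nobody has pinned down when the RNA breaks. It might be during storage or soaking or, less probably, extraction. Tight replicates and clean dormant RNA would not exclude that last possibility.

First I will get the facility's agreement to take values near 6. Then I will extract both lots side by side after the real 8-hour soak, saving powder from each. If they score alike, our usual cutoff stands.

If there is a gap, I will put both spare powders through a second method meant for starchy seeds. That is worth trying, though it may change nothing. Should the afterripened score recover, both groups get the new method and the usual cutoff. Should it stay low beside high dormant scores, I will accept it.

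Every library will start from 1 µg of total RNA with the TruSeq RNA kit. I will compare transcript numbers, top transcripts and clustering for gross distortion. My conclusions rest on a handful of genes, such as those for chalcone synthase and dihydroflavonol reductase, and a good overall profile could hide bias in any of them. I will therefore plot coverage along each in both groups.

My decision is to book the pilot now. If the gap holds under both methods, I will sequence both lots and write that RIN is confounded with dormancy status.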